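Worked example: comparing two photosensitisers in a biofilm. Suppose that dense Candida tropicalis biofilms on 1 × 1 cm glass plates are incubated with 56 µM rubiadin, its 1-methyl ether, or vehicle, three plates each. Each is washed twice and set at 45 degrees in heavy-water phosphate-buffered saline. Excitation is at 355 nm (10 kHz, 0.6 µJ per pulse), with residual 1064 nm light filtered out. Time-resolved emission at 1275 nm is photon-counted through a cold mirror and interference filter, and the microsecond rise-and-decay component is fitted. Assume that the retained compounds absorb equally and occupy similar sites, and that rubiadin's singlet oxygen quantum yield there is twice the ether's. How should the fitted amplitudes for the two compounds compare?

Let's follow a sensitiser molecule. It settles into the biofilm, survives two washes, and waits in heavy-water buffer. Retention and location are matched by assumption, so what matters next is whether it still meets oxygen when excited. The yeast respire, and we deliver 6 mW of light, which can consume oxygen and bleach dye. To flatten the ratio, depletion would have to hit rubiadin substantially harder during acquisition. Washed cells without added nutrients in aerated buffer make that unlikely in a short measurement, and we can compare early and late counts.

Our molecule then forms a triplet and transfers energy to oxygen, which occasionally emits at 1275 nm. Could scatter or background luminescence impersonate that? Both may be bright, but the filters reject laser light, and scatter and fluorescence are prompt. Slower glass luminescence decays without a microsecond rise and would also appear on vehicle plates. It would need to rival the delayed signal and mimic its shape, which is unlikely.

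With equal absorption and similar surroundings, and hence probably similar kinetics, amplitude tracks singlet oxygen yield. We expect rubiadin's fitted amplitude to be about twice the ether's, with little or no corresponding component from vehicle.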